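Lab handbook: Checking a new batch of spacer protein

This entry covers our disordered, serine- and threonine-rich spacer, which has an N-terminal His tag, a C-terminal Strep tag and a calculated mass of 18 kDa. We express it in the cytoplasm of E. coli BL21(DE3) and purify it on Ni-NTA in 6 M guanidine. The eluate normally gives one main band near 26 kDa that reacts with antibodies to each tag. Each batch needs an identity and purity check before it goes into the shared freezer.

Use the ordinary gel and blot check for this protein. More extensive band mapping is needed when a similar chain is secreted by yeast. There, O-mannosylation can make a proteolytic fragment run above the intact mass, and the fragment may copurify without its tag, probably through native histidines. Our spacer is made in the bacterial cytoplasm and never meets that glycosylation machinery. Its modest upward shift is typical of disordered proteins.

1. Exchange an aliquot into a guanidine-free buffer. Guanidine precipitates with SDS and distorts the lanes.

2. Run the aliquot on a reducing gel beside uninduced cells, induced cells and the previous batch. The cell samples show that the band depends on induction, and the previous batch is a better guide to its position than the markers are.

3. Stain the gel and inspect the whole lane. This reveals contaminants and ordinary breakdown products, which should run below the main band because they carry no sugars to slow them.

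4. Blot for the two tags as usual. Signals at the same position confirm identity and provide evidence for both ends of the chain.

5. If lower bands have become prominent, repeat the preparation with cold, prompt handling and protease inhibitors. An exposed chain can be clipped during harvest or after the denaturant is removed.

6. Dialyze an acceptable batch into storage buffer and measure its concentration. Convert to molarity with 18 kDa, because the gel position does not give the true mass.

7. Freeze aliquots and record the batch as full length, with an apparent mass of 26 kDa. File the gel and blot images so that the next person has a reference.

A batch that passes these checks is ready for use. Glycan staining, mannosidase digestion and sequencing of every band are unnecessary for this preparation.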